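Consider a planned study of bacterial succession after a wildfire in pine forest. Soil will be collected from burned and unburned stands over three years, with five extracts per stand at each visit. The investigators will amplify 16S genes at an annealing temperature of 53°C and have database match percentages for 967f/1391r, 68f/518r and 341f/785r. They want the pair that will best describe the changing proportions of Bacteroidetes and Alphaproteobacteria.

Match percentages provide a shortlist, but they do not fix the direction of a group's bias. In forest soil at this temperature, 967f/1391r overrepresents Bacteroidetes relative to qPCR despite matching them poorly. The better-covering 68f/518r overrepresents Alphaproteobacteria and yields about half as much richness.

The investigators should score the primers by unweighted mismatch totals as well as position-weighted penalties, since the totals can resemble sequencing more closely. They should then sequence the same burned and unburned replicates with all three pairs. On that DNA, qPCR for both target groups, other dominant groups and any predicted omissions gives reference shares, each calculated as group copies over total bacterial copies. Departures beyond replicate variation matter in either direction.

A mock community measured both ways helps decide what to replace. If Bacteroidetes really do outamplify their neighbors, their reads should exceed the known proportion, whereas if qPCR undercounts them, its estimate should fall short.

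Because 341f/785r surpasses the other two in forest soil on coverage, richness and qPCR agreement, the study should adopt it, provided the burned samples bear this out.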